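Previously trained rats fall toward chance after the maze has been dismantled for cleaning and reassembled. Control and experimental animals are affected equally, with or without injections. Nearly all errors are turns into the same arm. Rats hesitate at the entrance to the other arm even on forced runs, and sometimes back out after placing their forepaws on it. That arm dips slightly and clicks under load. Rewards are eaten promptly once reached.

The rats are almost certainly avoiding the arm because it moves and clicks, probably owing to a loose joint or misplaced support after reassembly. Consistently choosing the other arm pulls scores toward 50%, even with memory and appetite intact.

- Pause testing, reseat the arm, tighten its fasteners and support or shim it from below. Load it along its length with more than the heaviest rat's weight, and confirm that it is as firm and quiet as the other arm.
- Expect avoidance to outlast the repair. Give two or three days of drug-free exploration, five to ten minutes daily, with rewards along both arms, followed by equal numbers of forced runs to each side. Let the rats enter on their own, since pushing them adds to the aversion.
- Resume once entry times are similar on both sides and each rat meets its original criterion on two consecutive days.

If the bias persists beyond about a week, swap the arms, if they are interchangeable. Avoidance that follows the arm suggests residual movement or cleaning odor, so recheck and rinse it. Avoidance that stays in the same place points to the junction, door or lighting.

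Exclude sessions since reassembly from the memory analysis for all groups, and record why. Marking the support positions and load testing after each cleaning should prevent a repeat.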